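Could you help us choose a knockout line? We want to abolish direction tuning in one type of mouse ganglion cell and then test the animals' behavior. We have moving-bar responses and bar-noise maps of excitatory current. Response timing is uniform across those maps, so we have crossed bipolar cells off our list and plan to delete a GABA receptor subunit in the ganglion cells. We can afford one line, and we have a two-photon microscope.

Map the bipolar inputs one by one before ordering mice. Even with identical kinetics, differences in their field size, orientation or surround can support almost as much tuning as timing differences can. Your currents add overlapping inputs together and lose that information, so the knockout could leave tuning that confounds your behavioral test.

Begin by finding each cell's preferred direction and imaging glutamate over its arbor. Keep regions near terminal size, or widths will be overestimated. Display independent black or white 20 µm bars perpendicular to the preferred axis, refreshing every 20–200 ms as pilot responses dictate. Collect until split-half maps match, and repeat at other angles to separate large fields from elongated ones.

For every terminal, build an onset-aligned average at each bar position using 20 ms bins. The central position gives kinetics, the profile at peak time gives half-maximum width, and the flanks give surround strength, reach and timing. Fit each against location along the preferred axis, with cell and mouse as grouping factors.

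Then compare flashes with motion. Toward the side where preferred motion leaves, look for faster inputs, long axes swinging from perpendicular to parallel, or larger fields with unchanged flash kinetics and longer motion responses. Surrounds can grade in either direction and may align peaks only during motion. Check whether any terminals are already tuned.

Finally, add the fitted inputs and predict reserved motion trials at several speeds. Score selectivity as ΣR(θ)cos(θ)/ΣR(θ), with R the peak response and θ the angle from preferred. Equalize properties one at a time to see which carries it.

If excitation supplies substantial tuning, don't expect your knockout to abolish it. Inhibition could still be the stronger source and needs separate measurement. The spatial mechanisms have only modeling support here, so also try acute GABA receptor blockade, remembering that it can alter input surrounds.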